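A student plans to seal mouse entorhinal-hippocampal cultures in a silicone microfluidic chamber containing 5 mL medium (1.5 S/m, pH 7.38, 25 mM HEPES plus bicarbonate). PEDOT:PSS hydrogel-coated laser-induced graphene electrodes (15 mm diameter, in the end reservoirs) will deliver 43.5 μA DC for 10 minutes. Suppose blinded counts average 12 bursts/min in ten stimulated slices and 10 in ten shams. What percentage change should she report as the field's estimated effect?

Let's start with the charge, because ten minutes of DC could outrun the electrodes' capacitance and leave us measuring the effects of electrochemistry. We pass 43.5 μA for 600 seconds, or 26 mC. Each electrode has an area of 1.77 cm², giving about 15 mC/cm². That would overwhelm the double layer of smooth metal, but PEDOT:PSS hydrogel stores charge throughout its volume and can plausibly accommodate it.

Now suppose we're wrong and every electron drives electrolysis. Dividing by Faraday's constant, we get 0.27 μmol of acid at one end and the same amount of base at the other, against 125 μmol of HEPES. Either alone would shift the bulk pH by less than 0.01. We would need over twenty times the charge to move it by 0.1.

Could local pH changes or peroxide still reach the tissue? They would arise in the end reservoirs, and small solutes diffuse only roughly a millimetre in ten minutes, so meaningful exposure during stimulation is unlikely in a sealed, still chamber.

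We can therefore take the comparison at face value: (12 − 10)/10 = 0.20. She should report an estimated 20% increase in burst frequency relative to sham, or 2 extra bursts per minute.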